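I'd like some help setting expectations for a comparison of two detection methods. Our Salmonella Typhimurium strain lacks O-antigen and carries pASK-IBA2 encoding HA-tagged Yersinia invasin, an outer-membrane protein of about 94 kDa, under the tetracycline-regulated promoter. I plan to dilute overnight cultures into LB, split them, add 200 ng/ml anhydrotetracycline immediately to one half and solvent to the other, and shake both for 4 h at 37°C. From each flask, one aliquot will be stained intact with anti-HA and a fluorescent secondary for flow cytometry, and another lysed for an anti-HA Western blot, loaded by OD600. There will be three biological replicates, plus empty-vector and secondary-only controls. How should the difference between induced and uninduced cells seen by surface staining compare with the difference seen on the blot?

Follow a cell out of the overnight culture. It carries little invasin, because the plasmid supplies its own Tet repressor. Anhydrotetracycline enters within minutes, and as growth resumes, invasin passes through Sec, crosses the periplasm and is inserted into the outer membrane. By four hours the cell has divided several times under induction and is probably slowing down. Inducer fading or slower synthesis should matter little, since invasin already in the membrane generally persists, including through cold washes and staining.

The main way your readings could diverge is if synthesis outruns export, leaving protein that the blot counts but the antibody cannot reach. Some backlog is plausible, but erasing the surface difference would require nearly all of it to fail, which is unlikely for an enterobacterial protein in a related host. Once outside, the long invasin stalk has no O-antigen to hide it. I am assuming that your HA tag is on this extracellular portion.

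A rough, overexpressing cell might also become leaky during washing and admit antibody to the periplasm. That would have to affect much of the population to explain a general shift, which is unlikely with gentle handling and no EDTA or detergent.

I would therefore expect the methods to agree: a strong band near 94 kDa and a clear fluorescence shift after induction, against a faint or absent band and near-background staining without it. The fold changes need not match. Flow will probably give the smaller ratio, because it includes background fluorescence and counts only exposed tag, while a barely detectable uninduced band makes the blot ratio imprecise.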